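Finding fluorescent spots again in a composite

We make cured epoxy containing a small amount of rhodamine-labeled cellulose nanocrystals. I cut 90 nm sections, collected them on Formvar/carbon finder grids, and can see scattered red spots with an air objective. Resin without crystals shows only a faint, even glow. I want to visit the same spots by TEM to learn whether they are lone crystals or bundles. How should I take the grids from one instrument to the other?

You can map the sections and transfer them directly. Extra preparation is needed when loose crystals are photographed in water and then dried for TEM, because drying moves them and draws them into clumps. Depositing them in about 1% gelatin prevents that. Your crystals are locked in cured epoxy, so they cannot wander between images, and gelatin would only add material for the beam to cross.

1. Check a spare section in TEM for contrast. Cellulose and epoxy scatter electrons similarly, so you may need a heavy-metal stain. Work that out on spares and keep your mapping grid out of the beam, which damages fluorescence.
2. Photograph the mapping grid at low magnification in transmitted light, recording the finder letters, section edges and an asymmetric landmark.
3. Select flat areas away from folds and grid bars. Take fluorescence and transmitted-light images of each at higher magnification without moving the stage.
4. Photograph your crystal-free resin at the same settings, and pick spots that stand clearly above that background.
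5. If staining proved necessary, do it now and let the grid dry. The resin holds the crystals during this step.
6. Load the grid into the TEM and find the recorded squares. Check whether the view is rotated or mirrored, and keep the dose low, since sections can shrink under the beam.
7. Align the images using grid corners and section features. Test the alignment on a landmark that you left out of the fit, and confirm that the arrangement of neighboring spots agrees.
8. Magnify each target and score it as a single crystal, a bundle or unclear.

Make that last decision from TEM, since fluorescence cannot separate objects closer than about 200 nm at best. Bear in mind that a thin section may contain only part of a crystal or bundle.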